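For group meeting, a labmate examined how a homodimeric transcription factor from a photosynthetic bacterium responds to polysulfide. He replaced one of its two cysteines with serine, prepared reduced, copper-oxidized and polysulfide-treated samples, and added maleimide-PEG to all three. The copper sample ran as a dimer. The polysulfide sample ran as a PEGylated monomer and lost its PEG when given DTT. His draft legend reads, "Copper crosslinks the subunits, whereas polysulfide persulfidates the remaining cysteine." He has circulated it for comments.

He should repeat the gel with an unlabeled portion of every sample before keeping that legend. Polysulfide may have crosslinked his protein too, even completely, since a sulfur bridge can open during labeling and leave monomers carrying DTT-sensitive PEG. The surviving copper dimer offers false comfort, because ordinary disulfides tolerate the reagent. His figure supports added sulfur but leaves the protein's earlier form unknown.

The repeat should cover the wild type, both single-cysteine variants and a cysteine-free protein. He can start with 20 µM protein at pH 8, treated for 15 minutes at 30 °C with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide. Each reaction then supplies three neighboring lanes: no label, 1–5 mM maleimide-PEG, and label followed by excess DTT. The SDS gel must be non-reducing and the samples unboiled.

The deciding number is dimer intensity divided by the sum of dimer and monomer intensities in the lane without label. He needs it for every construct, because a cysteine deprived of its partner may link to another subunit even when the wild type hardly does.

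If his variant is monomeric there, he can claim a persulfide or longer chain. If it is dimeric and becomes PEGylated monomer, the legend should describe a probable sulfur bridge cleaved during labeling. A dimer that persists until DTT is added fits a disulfide. Wild-type monomer that refuses the label suggests an internal bridge.

He should then compare intact masses with and without iodoacetamide, allowing 32 Da per sulfur and 57 Da per alkylation, or 89 Da for a captured persulfide. Extra sulfur without alkylation separates an internal polysulfide bridge from a disulfide. The spectra must extend to dimer masses, as MALDI can show monomers for crosslinked material.

Evidence for this cleavage is narrow and its mechanism is unproven. Leftover polysulfide may contribute, but desalting is not an established fix, so he would still need the extra lane.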